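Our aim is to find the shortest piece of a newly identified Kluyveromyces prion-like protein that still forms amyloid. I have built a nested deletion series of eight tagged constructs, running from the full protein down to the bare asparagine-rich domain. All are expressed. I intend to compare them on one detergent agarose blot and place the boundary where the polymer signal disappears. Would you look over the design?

Polymer signal appears on such a blot only when assemblies resist detergent and can also move into the gel. Trimming a protein can change their mobility without abolishing amyloid. A bare domain may need boiling before it migrates even though a longer version runs unheated, so your boundary could mark nothing more than a change in gel entry.

Test each truncation both ways. Spin lysates gently, at 1,600 g for 10 minutes, and add buffer to 1% SDS and 50 mM DTT. Divide each between room temperature and a boiling bath for about 7 minutes, load the portions in neighboring lanes, and blot with the wells attached. Include a soluble protein and a familiar prion that must dissolve on heating.

Keep a construct on the amyloid side of the boundary whenever either portion smears. That includes smears that outlast boiling and smears that first emerge with it. Monomer alone in both means none was detected under your conditions.

Support for this construct effect is slim, so examine the truncations flanking your boundary with thioflavin T.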